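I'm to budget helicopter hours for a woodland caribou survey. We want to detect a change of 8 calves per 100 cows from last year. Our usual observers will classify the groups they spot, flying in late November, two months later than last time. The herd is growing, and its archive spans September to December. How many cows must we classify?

Observer differences are the obvious worry, but the crew is unchanged. What does change is when we look, and we count only what shows itself. If the visible portion shifts, the whole seems to change. In growing minipigs, labelled brain sites can end up under bone beside a skull opening, and the label seems to have failed.

My opening is the conspicuous groups. Mothers may join them late, so November could show an improvement that never happened.

Whatever the reason, observed ratios can climb through autumn while calves die, and classifying more cows won't cure that. Before budgeting, I'll regress archived growth-period ratios on day of year and year, checking that the two are separable. I'll multiply the daily slope and both its confidence limits by our 60-day delay. If that correction is too uncertain to resolve 8 calves, I'll ask for September flights before asking for more hours.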